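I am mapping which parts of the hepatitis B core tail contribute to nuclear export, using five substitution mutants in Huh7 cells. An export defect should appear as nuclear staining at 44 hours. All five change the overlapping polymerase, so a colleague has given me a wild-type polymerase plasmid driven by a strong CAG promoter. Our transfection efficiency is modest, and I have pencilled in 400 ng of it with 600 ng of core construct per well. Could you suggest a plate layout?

Cut the polymerase plasmid to 125 ng or less, and use 875 ng of core construct in every well. The aim is a mass ratio below 1:5, which means under about 167 ng of your 1,000 ng. Generous helper may reach more cells, but it also tends to keep core cytoplasmic, so an export mutant could pass for normal.

Devote the first plate to dosing, because the ratio is an informal guide from one construct and your strong promoter may call for less. Give a known nuclear mutant 0, 30, 60 and 125 ng of helper, equalizing DNA with empty vector. Move downward if helper reduces nuclear accumulation. Also examine wild type at several doses and times, since it can be nuclear before much protein builds up.

On the main plate, pair helper-free and low-helper wells for every construct, including wild type, with one core dose, fixation time and antibody. Classify about 500 positive cells per sample blind, in three separate runs. Check expression by immunoblot and shifts by fractionation. Dismiss a mutant only if it also resembles wild type without helper.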